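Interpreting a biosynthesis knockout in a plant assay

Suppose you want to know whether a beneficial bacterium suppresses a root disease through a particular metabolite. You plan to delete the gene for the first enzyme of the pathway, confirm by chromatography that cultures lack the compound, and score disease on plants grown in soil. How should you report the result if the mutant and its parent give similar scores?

Report the metabolite's role as unresolved. The mutant retains the later enzymes, so it might finish the synthesis if it meets an intermediate outside the flask.

Pseudomonas protegens lacking GacA does this on agar, converting added phloroglucinol to DAPG even without the early enzyme PhlD. Its protection of peas withstands deletion of phlD but weakens without the later-acting phlA. An outside supply in the pots is only one possible explanation. The pattern is known for one strain in pasteurized greenhouse mix, so check your own system as follows.

1. Identify intermediates that could enter from outside, and delete a later step in frame, in the same background. Choose by reaction order, which may differ from gene order.
2. Compare the parent and both deletions on plants in your soil. This comparison matters most.
3. Culture all three with a non-inhibitory dose of the intermediate, including solvent and intermediate-only controls. Measure activity and product. If the intermediate is unknown, you can test activity with wild-type culture extract diluted until inactive alone, but it can carry over product.

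If feeding restores production, that mutant cannot exclude the metabolite. Failed rescue makes bypass less likely, though uptake and expression may differ in soil.

If only the late deletion weakens suppression, and feeding rescues the early deletion but not the late one, suspect an external precursor. Complement the late deletion to check for a second mutation, compare colonization, and measure both compounds in the soil.

If both deletions weaken suppression, report that internal synthesis is likely. If neither does, report that the strain's own production is probably dispensable in that soil.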